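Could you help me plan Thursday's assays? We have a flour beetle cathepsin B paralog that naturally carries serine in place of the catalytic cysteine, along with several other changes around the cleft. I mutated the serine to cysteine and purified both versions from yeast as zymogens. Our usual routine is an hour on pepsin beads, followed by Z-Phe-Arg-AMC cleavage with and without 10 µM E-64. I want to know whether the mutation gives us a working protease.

Make the serine parent your deciding control. The other cleft changes may leave a revived enzyme resistant to E-64, and it could digest itself within your hour.

Process both proteins identically at pH 4 and room temperature, sampling every minute or two at first. Add 10 µM pepstatin A, spin out the beads, and assay immediately. Call it rescued if cleavage reproducibly rises with processing and enzyme concentration while the parent and a pepsin-only mock stay at background. Confirm on a gel that the processed parent survived. Evidence for resistance is limited, so titrate E-64, but do not require inhibition.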